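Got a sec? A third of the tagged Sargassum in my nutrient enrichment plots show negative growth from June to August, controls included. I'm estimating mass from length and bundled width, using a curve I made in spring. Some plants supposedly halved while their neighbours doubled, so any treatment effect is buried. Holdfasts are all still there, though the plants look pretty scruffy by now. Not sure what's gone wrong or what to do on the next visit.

Most likely you're seeing normal summer dieback. Many temperate Sargassum species, including S. muticum, shed their long branches after reproducing and keep the holdfast. Neighbours do this at different times, which fits scruffy plants and shrinking controls. Your spring curve probably adds error, because a stripped plant can be just as long but much lighter, while fouling inflates width. Uneven bundling is the other suspect, especially if width is squared.

Next visit, have two people independently measure 15 to 20 plants. Poor agreement means you need a fixed tape position and tension. Score every tagged plant for bare axes, broken tips, reproductive branches and fouling. If the shrinkers are the stripped ones, the loss is real. Also measure, clean and weigh about 30 untagged plants across the size range, including enriched ones if you can spare them. If they fall off the spring curve, fit a late summer one.

Keep the negative values, call the response net biomass change, and compare treatments with plots as replicates and June size as a covariate. Enrichment might itself alter shedding or fouling, so analyse those scores too.

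If the experiment is ending, harvest the tagged plants for cleaned dry weight and tissue nitrogen. If dieback is well advanced, your best chance of detecting a growth effect is to measure monthly through next spring's elongation.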